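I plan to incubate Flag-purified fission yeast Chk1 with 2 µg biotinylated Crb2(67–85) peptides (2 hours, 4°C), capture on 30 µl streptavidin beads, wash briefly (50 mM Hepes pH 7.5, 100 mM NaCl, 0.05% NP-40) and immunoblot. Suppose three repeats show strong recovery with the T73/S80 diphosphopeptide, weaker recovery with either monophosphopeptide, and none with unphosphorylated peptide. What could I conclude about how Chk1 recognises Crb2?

The beads, biotin and linker are common to all four peptides, so the blank unphosphorylated lane argues against Chk1 sticking to any of them. Bead capacity deserves a quick calculation: 2 µg is roughly 0.8 nmol of peptide, which 30 µl of streptavidin agarose can usually hold but many magnetic beads cannot. Excess peptide would carry some Chk1 away in the supernatant. However, the same fraction of each peptide should be captured, so this would lower recovery without creating your ranking.

Hepes and 0.05% NP-40 should be gentle on the complex, but 100 mM NaCl permits electrostatic binding, and phosphates make a peptide-coated bead more negative. Could it simply be acting as an ion exchanger? One added phosphate would have to turn undetectable binding into retention that survives washing. Specific recognition is more likely, and a scrambled diphosphopeptide would test it. Washing also preferentially removes faster-dissociating complexes, so band ratios should not be read as affinity ratios.

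The Flag step could bring along a yeast phosphopeptide-binding protein that bridges the interaction. It would need to be about as abundant as the Chk1 you recover, so this is unlikely if a stained gel shows a clean preparation and you retrieve a substantial fraction of the input. Any residual Flag peptide has no biotin and is the same in every tube.

You could conclude that Crb2 residues 67–85 are sufficient to bind Chk1 in a phosphorylation-dependent manner, most likely directly. Either phospho-T73 or phospho-S80 supports some binding, and both together give the strongest association. The experiment does not establish cooperativity, identify the binding surface on Chk1 or show activation. Comparing single and double alanine mutants for Chk1 recruitment and phosphorylation after damage would test whether the same rule holds in cells.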